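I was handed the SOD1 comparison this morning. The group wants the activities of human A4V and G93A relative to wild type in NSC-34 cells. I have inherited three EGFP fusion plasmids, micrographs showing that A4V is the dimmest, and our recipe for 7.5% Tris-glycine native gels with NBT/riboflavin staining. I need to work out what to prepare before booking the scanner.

What else in my lysate will clear the stain? These are mouse cells with their own SOD1, and on our gels SOD1-EGFP runs too close to it for reliable densitometry. A tidy fluorescence scan would tell me nothing about that, because the host enzyme is unlabeled. I would really be calculating (fusion activity + host spillover) / fusion fluorescence, which should flatter dim A4V most.

So my first job is recloning all three as tdTomato fusions, which separate adequately. The inherited plasmids can still serve for imaging and denaturing immunoblots.

I also need untransfected cells and inactive G85R-tdTomato, since the case for this tag is only qualitative. If either clears the stain at the fusion positions, I will change the gel percentage or run time.

After finding a load where both signals are linear, I will scan and stain one gel, divide background-subtracted fusion clearing by matching fluorescence, and normalize to wild type. I must measure the same species in every lane and record the dimer fraction separately, since mutants may be largely monomeric.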